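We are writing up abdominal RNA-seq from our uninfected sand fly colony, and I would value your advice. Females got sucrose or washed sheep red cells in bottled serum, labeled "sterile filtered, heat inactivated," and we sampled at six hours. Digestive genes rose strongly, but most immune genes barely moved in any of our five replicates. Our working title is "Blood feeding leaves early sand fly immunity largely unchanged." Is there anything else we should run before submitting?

Yes, you need flies fed unheated serum. Your bottle has lost heat-sensitive activities, including complement, that a fly would ingest from a living sheep. In mosquitoes, heating can lower the expression of many genes, immune genes among them. Your digestive response shows that the flies fed, but some responses survive heating while others disappear.

Obtain fresh serum and split each animal's sample, since comparing a new source with your old bottle would confound source with heating. Give half 30 minutes at 56°C and leave half untreated. Check both by hemolysis assay, then mix each 1:1 with one batch of washed cells. Feed these and sucrose on the same day, taking at least four pools of five abdomens per diet at six hours and ideally later.

Estimate all three contrasts with confidence intervals. Your title depends on unheated versus sucrose. Unheated versus heated will tell you whether the limited mosquito evidence extends to sand flies. If you submit now, report little detectable immune change after a meal containing heat-inactivated serum, and retitle accordingly.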